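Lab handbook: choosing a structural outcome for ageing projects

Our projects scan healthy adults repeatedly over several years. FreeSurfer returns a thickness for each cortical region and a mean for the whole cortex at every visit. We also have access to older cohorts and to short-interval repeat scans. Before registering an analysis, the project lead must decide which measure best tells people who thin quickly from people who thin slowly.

Each observed slope combines real thinning with measurement error. Both are partly shared across regions, so averaging shrinks their variances about equally. Expect mean thickness to rank near or slightly above the median region.

1. Run the longitudinal stream, because processing visits separately costs considerable reliability.
2. Estimate slope variance, S, in comparable adults with at least four scans over more than four years, because short-term slopes are mostly noise. Remove nonlinear age trends, sex and scanner effects, then fit slopes in percent per year.
3. Estimate error, E, as half the variance of percentage differences between rescans days to weeks apart. Same-session pairs can hide shared errors.
4. Compute each measure's reliability as S/(S + E/T), where T sums the squared deviations of scan times, in years, from their mean. Inspect both S and E, since their ratio sets the rank.
5. Repeat with other source cohorts, because rankings transfer poorly.
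6. If reliability is low, lengthen follow-up, which helps far more than extra scans or switching to the mean.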